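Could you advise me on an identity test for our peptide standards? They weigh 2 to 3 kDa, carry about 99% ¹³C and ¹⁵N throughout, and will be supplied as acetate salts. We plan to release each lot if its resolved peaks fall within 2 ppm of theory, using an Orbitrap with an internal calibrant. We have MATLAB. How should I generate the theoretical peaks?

Instrument drift is the usual worry, but your internal calibrant covers that.

Notice instead that your reference will be calculated for a composition that ordinary software rarely meets. A program can accept unusual inputs while keeping numerical settings suited to the usual ones, and its error then gets charged to the sample. With your narrow limit, good lots could fail.

Near full enrichment, MATLAB's isotopicdist with only its abundances edited can misplace peptide peaks by more than 5 ppm, probably because its internals assume natural abundance. The evidence is limited and the direction unknown, so you can't subtract an offset.

Generate the peaks with a direct centroid calculator such as emass. First run it at 100% labeling, and require agreement well within 1 ppm with the unlabeled monoisotopic mass plus 1.0033548 Da per carbon and 0.9970349 Da per nitrogen. Then calculate your release masses at the working enrichment.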